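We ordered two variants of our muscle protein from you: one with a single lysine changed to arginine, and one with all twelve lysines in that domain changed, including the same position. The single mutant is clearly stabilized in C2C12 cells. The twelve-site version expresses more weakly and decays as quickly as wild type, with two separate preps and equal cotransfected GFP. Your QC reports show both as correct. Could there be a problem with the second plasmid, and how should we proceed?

A plasmid fault is possible, but it is more likely that the other eleven substitutions are masking the stabilizing one, perhaps by destabilizing the domain. Arginine preserves charge but not every contact, and a poorly folded protein can be cleared by quality control pathways using lysines elsewhere. That would explain both the weaker expression and the loss of the protection seen with the single mutant. Weak expression alone does not prove misfolding, and altered modifications nearby could also be responsible.

Two preps and equal GFP argue against poor DNA quality or transfection, although both preps would share any error in the original clone. We suggest proceeding in this order:

1. Sequence the whole plasmid from the tube you transfect. This quickly rules out a mix-up or a promoter or backbone change, which insert sequencing would miss. If anything differs from your order, send us the result so we can look into correcting it.
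2. Compare all three proteins after 4 to 6 hours with 10 µM MG132, blotting both soluble and pellet fractions. Rescue indicates proteasomal clearance, while extra protein in the pellet supports misfolding. If there is no rescue, try 100 nM bafilomycin A1 to test for lysosomal clearance.
3. Test folding through a known binding partner, localization or limited proteolysis. If you know the normal E3 ligase, knock it down. Stabilization of wild type but not the twelve-site variant would indicate a different degradation route.
4. If the sequence is correct and neither inhibitor restores expression, compare mRNA by RT-qPCR with a no-RT control. The codon changes could reduce transcript levels or introduce a splice site, which recoding can fix, though this would not explain the rapid protein decay.

For your experiments, use the single mutant as the stabilized variant, since the twelve-site result does not invalidate it or rule out the other lysines in that domain. If you need more protection, add substitutions to that background singly or in groups of two or three, choosing lysines known to be ubiquitinated, or otherwise exposed ones near the original site, and sparing those predicted to form salt bridges. Compare each new variant's starting abundance and decay with wild type and the single mutant, because masking may occur even with normal expression.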